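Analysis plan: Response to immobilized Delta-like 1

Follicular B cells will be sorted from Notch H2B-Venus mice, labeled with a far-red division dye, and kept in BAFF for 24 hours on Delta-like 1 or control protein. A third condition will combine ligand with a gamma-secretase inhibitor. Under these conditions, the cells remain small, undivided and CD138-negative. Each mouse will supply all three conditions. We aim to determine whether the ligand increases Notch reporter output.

Venus intensity can misrepresent signaling history when B cells are dividing and becoming plasma cells, or when the input includes marginal zone cells, many of which are dim despite expressing Notch targets. Our cells are sorted follicular cells that stay at rest, a state in which the reporter is retained. We will therefore compare fluorescence directly.

We will gate live single cells and acquire all conditions with identical instrument settings. For each well, we will take the median Venus intensity and subtract the median of reporter-negative follicular cells handled in the same way. Replicate wells will be averaged so that the mouse is the unit of analysis.

The primary outcome will be the within-mouse difference between ligand and control protein, reported with a 95% confidence interval and assessed by a paired t test. The secondary outcome will be the corresponding difference between ligand alone and ligand with inhibitor.

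An increase that the inhibitor prevents will be read as Notch-dependent reporter accumulation during the incubation. No adjustment for generation or differentiation stage is needed.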